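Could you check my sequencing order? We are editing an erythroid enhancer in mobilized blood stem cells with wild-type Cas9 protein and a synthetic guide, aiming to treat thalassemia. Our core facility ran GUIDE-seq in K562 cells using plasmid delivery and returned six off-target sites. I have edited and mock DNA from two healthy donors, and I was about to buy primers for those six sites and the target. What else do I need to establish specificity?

Enlarge the order to include computationally predicted sites, and sequence them all in your stem cell DNA. Plasmid delivery usually produces more off-target cutting, but that does not make the K562 list complete. GUIDE-seq can overlook rare cuts, and susceptibility can shift with cell type and delivery. Your six could all be negative while a predicted site carries real indels.

1. Search genome-wide with COSMID or a similar tool, starting at three or fewer mismatches in the PAM-proximal 19 bases.
2. Order primers for both lists, budgeting for dozens of amplicons. Do not drop anything for being negative in K562.
3. Provided your samples received the clinical dose and delivery, sequence them deeply and compare each site with its mock.
4. Check that marginal signals recur across donors, ideally including a patient.
5. Retest positives using high-fidelity Cas9, verifying enhancer editing and survival. Merely shortening the guide may leave some sites active.

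Write up your selection criteria, sites tested per nuclease and sensitivity. The evidence is too sparse to say whether you will find anything, and these amplicons cannot exclude edits elsewhere or large structural changes.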